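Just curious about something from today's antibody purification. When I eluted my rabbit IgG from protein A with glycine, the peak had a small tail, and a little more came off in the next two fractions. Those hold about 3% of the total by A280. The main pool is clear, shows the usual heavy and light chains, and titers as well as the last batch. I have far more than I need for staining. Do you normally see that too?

Yes, a small tail is normal with protein A. The pH takes a little while to drop throughout the column, and some IgG diffuses out of the beads more slowly or binds a bit more tightly. With only 3% trailing and a clear main pool that looks right and titers well, you have a good prep.

Since you have plenty, I'd discard those two fractions and leave the protocol as it is. If you haven't already, exchange the neutralized pool into PBS, keep a working aliquot at 4°C and freeze the rest in small portions.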